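In dynamic supercritical CO2 extraction of plant material, it is unsafe to assume that conditions change only the rate, so that a longer run makes up for a weaker solvent. Weaker conditions can lower the level at which yield plateaus. For faradiol esters from marigold flowers at 15 MPa, cutting ethanol from 15% to 5% at 80 °C lowers the plateau, as does cooling from 80 to 40 °C at 15% ethanol. For these esters, doubling a 30-minute run adds only about a tenth and leaves the gap open. However, results differ between labs, and weaker conditions can also keep extracting after stronger ones have levelled off, sometimes nearly catching up. Expect that small gain only when the weaker condition's own curve has flattened.

Measure each condition's own cumulative curve. A workable starting setup is 1 g of powder with 1 g of diatomaceous earth in a 5 mL vessel, extracted at 15 MPa and 3 mL/min total flow. Collect timed fractions for 60 minutes, assay them chromatographically, and plot cumulative yield per gram. Optimize modifier and temperature together, because they interact: for the marigold esters, cutting ethanol costs far more at 80 than at 40 °C.

One possible explanation for a low plateau is that the plant matrix limits how much is released under each condition. Another is a slow diffusion tail that would converge over many hours, in which case the plateau is not a true ceiling. Measuring the curve tells you what a practical extension buys either way.

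To check your own material, run the weaker condition for twice the usual time and see whether its curve flattens below the stronger condition's yield. Use a calibrated assay, since light-scattering detectors respond nonlinearly.

Where the curve flattens low, strengthen the conditions. Where it keeps rising, measure the late fractions and weigh their yield against time and solvent. For modelling, the first thing to try is a separate plateau and rate constant for each condition, re-extracting the residue to test a low plateau.

Low plateaus are not universal. With 30% aqueous ethanol as modifier, narcissin yields from previously extracted marigold converge across temperatures, though that rests on unreplicated curves. Green tea shows both low plateaus and near catch-up, while moringa oil keeps accumulating at lower pressure after high-pressure extraction has levelled off. For multi-hour runs, other particle sizes or moisture levels, and weak conditions at pilot scale, assume neither outcome.

By default, judge extra time from the weaker condition's own curve, choose modifier and temperature together, and stop when the curve flattens.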